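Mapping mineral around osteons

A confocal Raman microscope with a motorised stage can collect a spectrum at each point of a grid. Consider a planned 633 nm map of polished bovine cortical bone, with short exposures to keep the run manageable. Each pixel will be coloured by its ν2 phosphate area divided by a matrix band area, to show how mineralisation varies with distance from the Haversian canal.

A map inherits whatever is included in each pixel's band area. In this tissue, the organic matrix produces a shoulder on ν2, centred near 393 cm⁻¹ and covering roughly 380–410 cm⁻¹. An image made from the full band therefore displays some matrix as mineral, and its ratios are too large.

First choose a background correction that places no anchor in the shoulder's range. A baseline pinned there sits on real signal and can take phosphate away with the background.

Next, average spectra from comparable pixels. Model the interval from 375 to 500 cm⁻¹ with five Gaussians, four describing phosphate and one near 392 cm⁻¹ describing the shoulder. The quantity to plot is (P1 + P2 + P3 + P4)/M, where the P terms are the phosphate areas and M is the matrix band area. Apply identical processing to deproteinised bone. Its shoulder component should be almost zero, and anything more calls for a revised baseline or fit.

This model describes averaged spectra of high resolution, so its stability on brief exposures must be checked. Refit representative pixels from different starting values and see whether the areas hold. If they wander, pool neighbouring pixels or use the simpler integral over 410–460 cm⁻¹.

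No direct comparison underlies the recommendation of either approach. Organic signal also extends beneath the phosphate band, supplying around 15% of the narrow window's area in bovine cortex, and fitted phosphate components may absorb it as well. That figure is not a factor for correcting pixels.

To assess an older full-band map, fit its most and least mineralised regions, and compute each ratio with and without the shoulder component of the same fit. Merely shrinking the window would lose phosphate too. When the difference is greater than repeat scatter, rebuild every map in the series using one procedure.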